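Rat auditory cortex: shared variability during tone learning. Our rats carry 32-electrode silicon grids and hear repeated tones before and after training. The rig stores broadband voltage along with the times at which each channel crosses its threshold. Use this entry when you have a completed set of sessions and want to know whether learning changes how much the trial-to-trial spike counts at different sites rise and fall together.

Detect spikes afresh from spatially whitened voltage. The rig's event times can include background fluctuations that tripped several electrodes at once, which inflates count correlations. Sharp frequency tuning and normal spike shapes offer no protection.

1. **Count coincidences within ±0.5 ms for every pair.** The chance fraction is roughly the second site's rate multiplied by 1 ms. An excess across the grid points to shared background, which excluding a few sites cannot cure. Without an excess, expect little benefit.
2. **Prepare the channels × samples matrix X.** Run a 300 Hz third-order Butterworth high-pass in both directions to preserve timing. Discard dead sites and subtract the median across channels. This clears only the grid-wide signal.
3. **Make a provisional whitening matrix.** From the channel covariance C = EΛEᵀ, calculate W = E(Λ + εI)^(−1/2)Eᵀ, using the smallest ε that stabilizes near-zero eigenvalues. This form, called ZCA, keeps each output tied to its electrode.
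4. **Refit it to the background.** Flag events beyond 3σ in WX, omit those times from X, and calculate C and W again. Otherwise the spikes would help define the noise being removed. Multiply the entire X by the new W.
5. **Find negative crossings at 6σ of the whitened background.** Align each to its trough and view the shapes, because this threshold is only a starting value.
6. **Clean the event list.** Deflections beyond 20σ are probably artifacts, so delete them. When two troughs lie within 0.2 ms, retain the deeper to avoid double counting.
7. **Graph coincidences and correlations by distance, before and after.** Look for near-chance coincidences with rates and shapes mostly intact. Equalize rates if they fell, because missed spikes reduce correlations too.

Support for this procedure is qualitative and comes from macaques, so never skip step 7 in rats. Slow drift and pooled neurons can still elevate correlations, and true submillisecond synchrony may be distorted. If the broadband file is missing, report the excess coincidences and label affected correlations as possibly inflated.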